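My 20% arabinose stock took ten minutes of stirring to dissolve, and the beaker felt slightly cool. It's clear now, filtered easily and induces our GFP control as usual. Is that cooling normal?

Yes, that's normal. Arabinose absorbs a little heat as it dissolves, because separating the molecules in the crystal takes more energy than is released when water surrounds them. At 20%, there's enough sugar for you to feel that through the beaker. Ten minutes of stirring is also ordinary at that concentration.

Your GFP control shows that the stock is doing its job, so carry on using it at your usual dose. If you'd like the next batch to dissolve faster, add the powder gradually to lukewarm water, then make it up to volume and filter as before.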